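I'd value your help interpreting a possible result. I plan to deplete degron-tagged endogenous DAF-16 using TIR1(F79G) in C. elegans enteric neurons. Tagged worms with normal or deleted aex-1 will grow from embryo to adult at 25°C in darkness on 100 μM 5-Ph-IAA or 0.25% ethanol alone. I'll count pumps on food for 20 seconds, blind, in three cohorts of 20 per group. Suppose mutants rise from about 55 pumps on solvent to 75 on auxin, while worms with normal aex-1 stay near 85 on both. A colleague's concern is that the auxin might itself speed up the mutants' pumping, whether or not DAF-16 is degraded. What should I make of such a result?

I start with what is being counted: grinder movements, which reflect pharyngeal muscle activity and its neural drive, and also respond to food and developmental stage. The mutants go from about 165 to 225 pumps per minute, against 255 in normal worms, recovering two thirds of their deficit.

If DAF-16 depletion did nothing, I would expect mutants to stay near 55 unless the compound acted independently, on the worms or their bacterial food. That action would have to raise pumping by about 36% while leaving normal worms unchanged. Those worms may be near their ceiling, so their flat response does not strictly exclude it. Still, although 100 μM is a generous dose, I see no established reason for 5-Ph-IAA to stimulate pumping so strongly, and darkness limits photoproducts. Ethanol cannot explain the difference if both plates contain 0.25%. I consider your colleague's explanation possible but unlikely.

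I also consider that exposure runs from embryo to adult. With animals scored at the same adult stage, this does not undermine the rescue, but it leaves open whether DAF-16 acts during development or in mature neurons.

I would read the result as partial suppression of the aex-1 pumping defect by DAF-16 depletion in enteric neurons, implying that DAF-16 there contributes to the mutants' slow pumping. To answer your colleague directly, I would put tagged aex-1 mutants lacking TIR1 on both treatments, and I expect they would remain near 55.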